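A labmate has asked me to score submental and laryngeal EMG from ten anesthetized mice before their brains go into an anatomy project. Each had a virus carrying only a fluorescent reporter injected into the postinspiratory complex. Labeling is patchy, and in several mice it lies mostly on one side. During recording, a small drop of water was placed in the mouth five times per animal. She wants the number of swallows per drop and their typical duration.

Patchy labeling in this region gives me a moment's pause. When the virus carries ChR2 and light drives a sparse, uneven set of neurons, both muscle groups can fire without making a proper swallow. The laryngeal peak comes early, the activity follows the length of the pulse, and those events have to be tallied apart.

Here, though, the virus carries just a reporter and the stimulus is water. The reflex is recruited through its ordinary sensory pathway, however many cells happen to be fluorescent. Nothing is selectively driving the labeled neurons, so their distribution has no bearing on my scoring.

I will do this the standard way. I will rectify and smooth both channels, mark each swallow by its submental burst and following laryngeal peak, and measure from the start of activity to its return to baseline. For any drop that evokes nothing, I will look at the anesthesia log. She will get mean swallows per drop and median duration for each mouse, with all ten summarized together.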